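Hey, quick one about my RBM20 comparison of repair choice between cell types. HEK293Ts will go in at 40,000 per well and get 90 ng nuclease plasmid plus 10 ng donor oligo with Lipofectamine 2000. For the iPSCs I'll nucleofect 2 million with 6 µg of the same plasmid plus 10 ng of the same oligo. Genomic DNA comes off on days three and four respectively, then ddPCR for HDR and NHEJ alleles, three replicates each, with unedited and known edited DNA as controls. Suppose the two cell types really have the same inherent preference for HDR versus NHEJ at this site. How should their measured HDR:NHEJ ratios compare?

Suppose the iPSCs appear to disfavour HDR while both DNA controls behave perfectly. Those controls validate allele detection, but cannot show how much template was available at each break, so the place to look is delivery.

The HEK293Ts are offered about 2.25 pg of plasmid and 250 fg of donor per seeded cell. The iPSCs are offered a similar 3 pg of plasmid but only 5 fg of donor. That is fiftyfold less donor per cell, and about 67-fold less relative to plasmid. Oligo-directed HDR depends on donor supply, whereas NHEJ proceeds without it.

Nucleofection uses a small volume and may deliver oligo to the nucleus more efficiently, but it would have to offset that large gap, or donor would have to be saturating even at 10 ng. Neither is likely, since nucleofections commonly use micrograms of oligo.

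The measured HDR:NHEJ ratio should therefore be markedly lower in iPSCs despite identical inherent preference, possibly with HDR near the detection limit, though not necessarily fiftyfold lower. Matching the 9:1 plasmid-to-donor ratio requires about 670 ng of oligo with 6 µg of plasmid. Donor should then be titrated in both cell types before any remaining difference is attributed to repair choice.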